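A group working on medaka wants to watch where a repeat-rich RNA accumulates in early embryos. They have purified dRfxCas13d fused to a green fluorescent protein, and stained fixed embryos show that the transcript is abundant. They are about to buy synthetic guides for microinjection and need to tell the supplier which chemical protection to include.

A spot requires a guide that survives, is gripped by the protein and pairs with its target. Survival favors protective chemistry, but gripping depends on the direct repeat, so protecting both ends by habit puts recognition at risk. That leaves the free spacer end. RfxCas13d guides begin with the repeat, which makes this the 3′ end, the reverse of PspCas13b. Request 2′-O-methyl phosphorothioate on the last three spacer nucleotides and keep the repeat native. This rule comes from zebrafish, so test it in medaka against unmodified and non-targeting guides, confirming spots by single-molecule FISH.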